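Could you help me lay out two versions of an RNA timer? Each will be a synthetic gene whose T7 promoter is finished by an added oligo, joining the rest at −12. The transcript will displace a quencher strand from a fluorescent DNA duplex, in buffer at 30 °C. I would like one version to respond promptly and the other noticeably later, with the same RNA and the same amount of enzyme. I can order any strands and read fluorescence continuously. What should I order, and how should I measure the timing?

You can get both timers by choosing which strand the oligo completes. The two choices look interchangeable on paper, since they restore the same promoter sequence. However, a non-template nick at −12 makes RNA more slowly than a template nick, and at your temperature the resulting displacement takes roughly double the time.

First, design the prompt timer. Make its non-template strand one unbroken piece, and leave off the upstream end of its template strand for the oligo to supply. You may feel that the template should be spared because it is the strand being copied, but following that instinct would give you the late timer.

Second, design the late timer the other way round, with a whole template strand and an oligo that completes the non-template strand.

Third, prepare a gene with an intact promoter and the same transcript as a reference. Prepare an oligo-free reaction for each timer as well, so that you can see any signal that appears without activation.

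Fourth, run everything together from one enzyme batch, with matched gene and reporter concentrations. One equivalent of oligo per gene is enough. Begin reading as you add it, and continue until the curves level off.

Fifth, extract the onset delay and the time to half of the full signal. Final brightness can hide the difference, since both timers may eventually use up the reporter. Your actual times will depend on your loads. Report their ratio as a difference in response time, because it includes the lag and the displacement as well as RNA synthesis.

If the curves coincide with your RNA, lower the late timer's gene concentration to slow it. If you later move to 37 °C, another junction position or another polymerase, repeat the comparison, since even the order might change.

For now, order the template-nicked gene as your prompt timer and the non-template-nicked gene as your late one.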